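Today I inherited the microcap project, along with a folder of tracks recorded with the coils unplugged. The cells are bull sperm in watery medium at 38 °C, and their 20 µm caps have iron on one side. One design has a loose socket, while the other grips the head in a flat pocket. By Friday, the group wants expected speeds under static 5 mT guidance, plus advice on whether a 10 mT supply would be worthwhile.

My first instinct is to reuse the old speeds and let the field change only the heading. That assumes the tail is a fixed motor. In fact, its beat responds to how the head is held, and I could come out about 40% low. I'll pencil in 1.6 times each design's field-free speed, then calibrate.

First, I need recordings of both designs with the coils off and at 5 mT, at about 500 frames per second for three seconds.

Next, I'll smooth positions over about 0.1 seconds to get average path speed, v. Guided swimmers can follow helices, so any travel times must use progress along the intended direction.

I'll get beat frequency, f, from flagellar curvature. If the tail is too faint, I can subtract a moving average from the cap's orientation angle and find the spectral peak, which also gives me yaw amplitude.

Then I'll compare f and v/f separately. Cavity shape should mainly affect frequency, with the gripping pocket beating faster. Cap drag should roughly halve distance per beat relative to free cells, and the field should restore much of that without changing frequency.

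Finally, I'll switch the field on and off while following one swimmer. Its speed should rise and fall reversibly. Empty caps should stay put, or I have magnetic pulling to deal with.

Could a simulation spare me the filming? With a prescribed beat, suppressing yaw buys only a few percent and suppressing roll almost nothing, so it would miss most of the gain. A changed waveform is the likely explanation, though that remains an inference.

For Friday, I'll favour the flat pocket at 5 mT and advise that 10 mT probably adds little. The evidence is thin, so my own recordings take priority. I'll remeasure if we change species, viscosity, caps or field strength, or move into narrow channels.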